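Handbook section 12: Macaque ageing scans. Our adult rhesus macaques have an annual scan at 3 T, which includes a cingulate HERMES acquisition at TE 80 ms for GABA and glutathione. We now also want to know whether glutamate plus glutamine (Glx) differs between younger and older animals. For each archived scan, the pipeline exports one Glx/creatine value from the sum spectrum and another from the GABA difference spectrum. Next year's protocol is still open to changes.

Both values come from an 80 ms echo, where Glx is weakened. In adult humans, sum Glx usually scatters more than difference Glx and can follow linewidth, although it avoids subtraction. Neither reliably orders individuals as short-TE PRESS does.

1. Add short-TE PRESS in the same voxel as next year's primary measure, because no conversion factor can repair a wrong ordering.
2. Label archived Glx exploratory and never pool the two exports, because their biases differ.
3. With ages hidden, calculate each export's coefficient of variation (SD/mean) and correlation with linewidth. Extra spread in the same animals suggests noise.
4. Provisionally favour the difference spectrum, keeping the sum as a sensitivity analysis. Inspect frequency drift, because it changes how much Glx is co-edited.
5. Adjust age comparisons for linewidth, because poorer spectra could mimic ageing.
6. Once paired scans exist, require a consistency intraclass correlation with PRESS above about 0.75 before substituting, because low scatter does not prove accuracy.

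Human findings vary between laboratories and may not transfer to macaques, so let steps 3 and 6 test them here.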